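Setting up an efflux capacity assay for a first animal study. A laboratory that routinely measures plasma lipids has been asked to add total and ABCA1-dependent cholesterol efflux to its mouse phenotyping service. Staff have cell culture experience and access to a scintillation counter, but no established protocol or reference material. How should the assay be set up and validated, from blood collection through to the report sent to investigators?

Use tritiated cholesterol in J774 macrophages, with and without cAMP, after confirming radioisotope approval. Bank low-passage cells and freeze single-use aliquots of two mouse serum pools, one for normalisation and one for independent quality control.

Standardise fasting, bleeding route and time of day. Collect about 100 µL of serum, record haemolysis and store at -80°C. Just before assay, add 40 parts 20% PEG 6000 to 100 parts serum, wait 20 minutes and spin out the apoB lipoproteins.

Label cells for 24 hours at 2 µCi/mL with an ACAT inhibitor, then equilibrate overnight in 0.2% BSA with or without 0.3 mM cpt-cAMP. Apply 2.8% supernatant for four hours, at least in triplicate. Every plate needs both pools, no-acceptor blanks and apoA-I at 20 µg/mL.

Calculate efflux as medium counts over medium plus cell counts, less each condition's blank. Total efflux is the stimulated value, and the increase over unstimulated cells estimates the ABCA1 component. Mouse serum accepts cholesterol mostly by other routes, so plan for only about one percentage point, roughly a tenth of the total. This may vary between laboratories and strains, so check it with your pools.

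Validate dose and time linearity, freeze-thaw stability and precision over at least five days. Reasonable targets are CVs below 10% within runs and 15% between runs for total efflux, with at least threefold apoA-I induction. Those CVs could still swamp the ABCA1 difference, so set its limits in percentage points and use its scatter to choose well and animal numbers.

Report basal, total and ABCA1-dependent efflux, the last with its standard error and any negative values retained, alongside pool-normalised totals, HDL cholesterol, sample quality and control results, noting that comparisons are most reliable within a study.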